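Find the depth where slow brain waves change sign in an anaesthetised rat pup, and you might hastily label it layer II–III, as in adults. It actually lies around layers IV–V, because immature middle-layer currents leave a deeper generator in charge.

A chemist can slip similarly with poly(lactic acid). Pure polymer crystallising below 100 °C takes a disordered form, but polyethylene glycol allows the ordered form there, and assuming otherwise inflates the calculated crystallinity. Both observations are sound. The key used to interpret them describes a different kind of sample.

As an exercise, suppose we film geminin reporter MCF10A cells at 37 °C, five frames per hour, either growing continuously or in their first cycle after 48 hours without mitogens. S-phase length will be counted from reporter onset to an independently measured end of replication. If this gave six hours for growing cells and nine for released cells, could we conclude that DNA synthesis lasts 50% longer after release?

To solve this, ask where the interpretive key came from. Reading onset as the start of replication is a rule from cycling cells, our counterpart of adult cortex or pure polymer. Applying it after starvation assumes that released cells start just as promptly.

They do not. In released MCF10A, detectable EdU incorporation begins about an hour after onset, an approximate figure with no proven explanation. Starting the clock early counts that wait as synthesis. Detectable synthesis would last nearer eight hours than nine, an increase of about a third.

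Subtract one hour provisionally, from the released cells only, and declare the assumption. For a firm answer, pulse both filmed populations with EdU for 10–15 minutes, fix immediately, and plot median signal against time since onset, with over 50 cells per 20–30 minute bin. Start each population's clock where its median rises and holds above G1 background.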